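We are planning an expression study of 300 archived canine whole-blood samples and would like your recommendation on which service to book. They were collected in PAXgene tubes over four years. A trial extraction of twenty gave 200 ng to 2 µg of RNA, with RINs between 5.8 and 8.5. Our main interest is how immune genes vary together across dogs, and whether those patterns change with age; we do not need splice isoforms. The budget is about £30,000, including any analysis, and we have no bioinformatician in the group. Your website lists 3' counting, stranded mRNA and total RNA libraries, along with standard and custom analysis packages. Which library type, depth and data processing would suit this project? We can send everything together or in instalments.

I'd book 3' counting with globin blocking, at about 5 to 10 million reads per sample, plus custom analysis. It tolerates your range of RINs, gives the gene-level counts you need, and is the likeliest to cover all 300 dogs at £100 each. For co-expression, keeping that many animals matters more than extra depth. Ask for a quote that includes any remaining extractions and reserves roughly £5,000 to £7,000 for analysis.

Stranded mRNA is better if you later want isoforms, but costs more and is more sensitive to uneven degradation. Total RNA suits badly degraded samples or non-polyadenylated transcripts, but would probably mean fewer dogs.

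- Pilot 12 to 16 samples spanning your RINs and storage times. Confirm that the blocker works on canine globin, since human reagents may not. If it doesn't, compare the cost of custom blockers with deeper sequencing.
- Send the rest together, so that age, breed, sex, collection year and RIN can be balanced across plates. Mix ages across extraction batches too.
- Supply DNase-treated RNA for a uniform input, around 100 ng, and request UMIs and a shared reference RNA on every plate.
- Have the pilot checked for reads falling just beyond annotated genes, as incomplete canine 3' annotation can hide real expression.

Standard analysis packages usually stop at counts and differential expression, so specify co-expression in the custom quote. It should cover variance stabilisation, adjustment for plate, RIN and storage time, module detection, and tests of whether correlations change with age, allowing for breed and sex. Standard normalisation can leave individual genes tracking library size, which can create or hide correlations, so have this checked gene by gene and, if present, corrected while protecting age. Ask also for the counts, scripts and a session to discuss the results.

Please include differential blood counts if you have them. Shifting cell proportions drive much of the co-expression in blood and also change with age, so you will want results with and without that adjustment. Otherwise, proportions can be roughly estimated from marker genes.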